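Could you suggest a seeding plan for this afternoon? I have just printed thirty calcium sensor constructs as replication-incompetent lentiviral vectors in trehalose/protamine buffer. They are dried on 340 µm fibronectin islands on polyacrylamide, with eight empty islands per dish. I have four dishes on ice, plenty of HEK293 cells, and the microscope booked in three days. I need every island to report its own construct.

The usual instinct is to wash the print and then wash again once cells stick. Resist both, because each can spread constructs between islands, perhaps by lifting vector that otherwise stays largely in place.

Gently add cells in complete medium to the dry dishes at about 40% confluence. Leave them untouched for 30 minutes at room temperature, then ease them into the incubator, floating cells and all.

This default has not been widely tested, so when you image, count what fraction of cells fluoresces on your eight empty islands.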